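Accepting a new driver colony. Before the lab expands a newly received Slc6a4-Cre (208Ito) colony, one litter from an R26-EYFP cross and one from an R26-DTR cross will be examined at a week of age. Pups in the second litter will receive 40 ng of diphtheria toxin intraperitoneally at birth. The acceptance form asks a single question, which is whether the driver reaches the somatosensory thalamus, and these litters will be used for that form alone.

1. Confirm what the result will be used for. When a phenotype is to be attributed to this lesion, you need a reporter map at birth and counts of every labeled population, because the cross also loses about half its Tbr1-positive neurons in somatosensory layer 6, which looks unlabeled a week later. Acceptance assigns no phenotype. Extra cortical loss cannot change whether the driver reaches the thalamus, so the ordinary endpoint inspection is enough.

2. Genotype both litters and fix the brains on day seven. Keep the toxin-treated Cre-negative pups, because they show how the thalamus looks after the same injection without recombination.

3. Image coronal sections from the reporter litter. Look for fluorescent cell bodies in the somatosensory thalamus, since fibers alone could come from elsewhere.

4. Compare the same nucleus in Cre-positive and Cre-negative injected pups. Match the section levels, because its outline changes from front to back.

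5. If the nucleus is labeled in the first cross and depleted in the second, record that the driver reaches its target and accept the colony.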